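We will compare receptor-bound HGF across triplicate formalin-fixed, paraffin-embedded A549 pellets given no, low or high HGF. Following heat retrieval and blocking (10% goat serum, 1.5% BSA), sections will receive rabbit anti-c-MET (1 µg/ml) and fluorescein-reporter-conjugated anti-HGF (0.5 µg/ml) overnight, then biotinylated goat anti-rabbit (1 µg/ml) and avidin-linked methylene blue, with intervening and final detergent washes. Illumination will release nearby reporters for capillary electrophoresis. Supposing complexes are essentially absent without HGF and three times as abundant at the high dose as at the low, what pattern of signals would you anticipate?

Your readout depends on singlet oxygen from methylene blue reaching a nearby reporter, so signal should mainly arise where anti-HGF sits close to antibody-labelled c-MET. Unbound receptor contributes no reporter, and HGF far from a photosensitizer releases little.

One possible complication is endogenous biotin, which heat retrieval can expose and which could recruit the avidin conjugate independently of c-MET. To distort the comparison, it would have to lie close to a substantial share of the bound anti-HGF. Most of that biotin is mitochondrial, whereas added HGF is at the surface or in endosomes, so I would expect only modest background.

HGF held on heparan sulfate near a receptor could also be counted, since singlet oxygen reaches beyond a single complex. However, washing during pellet preparation removes loosely held ligand, and the remainder would have to rival the receptor-bound pool within that short range. Nothing here suggests that it would.

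I would anticipate a low but nonzero signal without HGF, a clear increase at the low dose and the strongest signal at the high dose. For comparable amounts of sectioned cells, the high-dose signal should be roughly three times the low-dose signal after you subtract the no-HGF background. The raw ratio will be somewhat smaller.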